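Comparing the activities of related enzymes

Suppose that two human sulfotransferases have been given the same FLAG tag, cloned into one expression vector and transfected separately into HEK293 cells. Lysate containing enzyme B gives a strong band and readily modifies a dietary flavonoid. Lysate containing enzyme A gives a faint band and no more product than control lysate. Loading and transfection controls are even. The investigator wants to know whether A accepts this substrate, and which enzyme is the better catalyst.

The assay cannot answer either question until there is enough A to measure. Dividing background activity by a faint band only magnifies noise. Nor is the shortage necessarily a property of A. A shared vector can restrict one coding sequence far more than its relative, and even a large gap may disappear in another backbone. Replicates and the usual controls cannot expose this effect.

1. Move both coding sequences into a second vector, preserving their tags and Kozak sequences. This is the decisive step. Compare the sequences between promoter and start codon, and choose a vector with a different 5′ untranslated region (UTR).
2. Transfect all four constructs side by side, using at least two plasmid preparations of each. Blot lysate dilutions to establish that strong and weak bands are both quantifiable.
3. Normalize tag signals to loading, and calculate R = A signal / B signal within each vector. Compare R between vectors across independent experiments.
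4. If R changes, report that relative expression depends on the vector. If it approaches one, A should not be called inherently poorly expressed. If the gap persists, an intrinsic cause is more plausible, and mRNA and turnover measurements become worthwhile.
5. Assay activity at matched, measured protein levels, even if each enzyme needs a different vector. Subtract the background of control cells, and confirm specificity with a catalytically dead mutant that expresses normally.

Better expression may uncover activity in A while still leaving B much the better catalyst. Matching abundance allows those two questions to be answered separately.

Interplay between the UTR and coding sequence could affect translation or mRNA stability, but this explanation is unproven. The evidence for unequal vector effects is narrow and does not establish their frequency, so use the four constructs to check your own pair. Until then, name the vector and cells, and confine any statement about expression to them.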